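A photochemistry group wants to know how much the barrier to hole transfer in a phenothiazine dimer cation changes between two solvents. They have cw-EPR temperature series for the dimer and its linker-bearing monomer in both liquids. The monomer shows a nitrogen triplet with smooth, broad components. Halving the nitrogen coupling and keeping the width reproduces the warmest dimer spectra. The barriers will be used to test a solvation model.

The barriers come from rates, and the rates come from line shapes, so begin with what makes a line wide.

Unresolved protons with couplings aᵢ contribute a Gaussian variance σ² = Σaᵢ²/4. Fast hopping samples twice as many protons at half the coupling, giving 2Σ(aᵢ/2)²/4 = σ²/2. Their width contribution thus shrinks by up to √2.

Meanwhile, a finite rate k adds broadening of about Δω²/(8k), where Δω is the angular frequency difference between sites. These changes can cancel, so an unchanged width demonstrates neither fast exchange nor negligible protons. A nitrogen-only model omits the narrowing and may fit poorly or inflate k.

The protons must therefore hop in the simulation too. Measure their couplings by frozen-solution ENDOR, checking that monomer and dimer match, and include the largest isotropic values. Their variance is now explicit, so refit the monomer's residual width at every temperature in each solvent. Fix it, fit k alone, and obtain ΔH‡ from the slope, −ΔH‡/R, of ln(k/T) against 1/T.

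The predicted bias is little tested, so compare barriers obtained with and without protons.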